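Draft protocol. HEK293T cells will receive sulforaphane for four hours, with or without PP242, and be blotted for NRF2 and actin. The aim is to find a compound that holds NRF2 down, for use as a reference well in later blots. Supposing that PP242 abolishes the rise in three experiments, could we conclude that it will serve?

Comments. One inhibitor and a subtraction usually invite caution, since anything else the compound disturbs gets credited to its target. Prolonged lysosome blockade, for instance, can alter autophagy reporter counts in cells incapable of autophagy.

PP242 can likewise block NRF2 induction when other mTOR inhibitors don't, probably off-target. Labs disagree, so anyone claiming a role for mTOR should check. But you credit no target, and a reference well works whichever protein is hit. Yes, it would serve.

1. Run vehicle and PP242, each with and without sulforaphane.
2. Normalize to actin, and compare the two inductions.
3. Record that PP242 prevents induction at this dose and time.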